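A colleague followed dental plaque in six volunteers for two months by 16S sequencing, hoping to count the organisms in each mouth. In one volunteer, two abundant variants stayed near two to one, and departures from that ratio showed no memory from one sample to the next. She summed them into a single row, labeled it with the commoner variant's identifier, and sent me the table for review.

Steady ratios arise when one genome carries both sequences, but also when two species grow together in the same patch of biofilm. Her statistics cannot separate these cases, so she may have erased an organism and an association. She should classify both variants and search for each in whole genomes of both taxa and their relatives. Exact hits at separate loci in one genome support summing. Close hits to different taxa, with cross-matches far worse than the usual 1% or so between copies, mean restoring both rows. Otherwise, she should report both counts.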